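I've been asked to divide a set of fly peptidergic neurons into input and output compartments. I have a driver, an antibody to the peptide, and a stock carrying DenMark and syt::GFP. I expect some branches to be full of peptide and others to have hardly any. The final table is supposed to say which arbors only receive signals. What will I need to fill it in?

Ordinarily I would score strong DenMark with faint syt::GFP as input-only, but that rule misclassifies the midline arbors of larval CCAP neurons, which make clear-vesicle output synapses. Their peptide-rich fibres label brightly all the while, so good puncta on another branch won't protect me. I can't tell in advance whether my cells share the problem.

I'll therefore set up two crosses, one to syt::GFP and one to nsyb::GFP, and stain both for GFP and peptide under the same conditions. In every animal I'll judge the peptide-poor arbor against a peptide-rich branch. Wherever nsyb::GFP alone extends into peptide-free stretches, I have a candidate output.

It remains a candidate because primary neurites show such signal too, presumably from vesicles being transported. Confirmation means immunogold electron microscopy showing clustered clear vesicles or a dense bar across from a postsynaptic thickening, with or without a T-bar.

Nor can I rely on a double negative, given how incompletely nsyb::GFP fills the CCAP arbors. My table will list output as confirmed, candidate or undetected, and I'll drop the input-only column.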